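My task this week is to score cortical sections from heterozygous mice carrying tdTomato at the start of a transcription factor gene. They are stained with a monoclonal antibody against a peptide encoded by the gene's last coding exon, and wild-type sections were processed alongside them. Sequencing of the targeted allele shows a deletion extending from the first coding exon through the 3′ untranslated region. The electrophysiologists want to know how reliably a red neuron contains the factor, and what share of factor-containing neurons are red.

The standard approach is to count cells with both signals, and its weakness is that the antibody sometimes detects the reporter itself. That happens when a native fragment remains in frame with the fluorescent protein and includes an epitope. Overlap is then nearly guaranteed, however badly the reporter behaves.

Could that happen in these mice? My antibody binds a peptide from the last coding exon, and that exon is gone from the targeted allele. Even if a few codons survive ahead of tdTomato, they cannot supply that peptide. The antibody's target must come from the intact allele, so the standard count is the right analysis. I have no reason to clone a fusion or bring in a substitute marker.

I will begin with the wild-type sections to learn the normal staining pattern and measure red background. With those as my reference, I will settle on acquisition settings that capture faint nuclei and keep them fixed. The heterozygotes have only one working copy, so their staining may be weaker, although it should have the same location.

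After that, I will sample fields evenly through the layers the electrophysiologists record from. Working in single optical sections, I will mark antibody-positive nuclei with the red channel hidden, mark red cell bodies separately, and then combine the two sets of marks.

Their first question is answered by the number of cells with both signals divided by the number of red cells. Their second is answered by the same numerator divided by the number of antibody-positive cells. I will work these out by layer for each animal and treat animals as the replicates.

If the overlap is close to complete, I can take it at face value for this region and age, and pass the numbers on.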